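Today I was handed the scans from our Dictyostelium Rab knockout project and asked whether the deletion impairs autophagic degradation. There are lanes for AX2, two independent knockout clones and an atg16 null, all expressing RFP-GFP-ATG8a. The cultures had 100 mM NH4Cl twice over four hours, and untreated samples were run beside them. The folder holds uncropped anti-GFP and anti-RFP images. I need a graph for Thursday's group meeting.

My first instinct is to box free GFP at 27 kDa. But this reporter can shed ATG8a and keep both fluorophores together, leaving that box empty for every strain and masking any defect. The band near 54 kDa could be the very product I need.

I'll verify that both antibodies recognise it and that it drops in the atg16 null. Then I'll plot background-corrected anti-GFP intensities as 54 kDa / (54 kDa + uncleaved 70 kDa), comparing treated lanes. Free GFP joins the product total only if it appears and tracks autophagy.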